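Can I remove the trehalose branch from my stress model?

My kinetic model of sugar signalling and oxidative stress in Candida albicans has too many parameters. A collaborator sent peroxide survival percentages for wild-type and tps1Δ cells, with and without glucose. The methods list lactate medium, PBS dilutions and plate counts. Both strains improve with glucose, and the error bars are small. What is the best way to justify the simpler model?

Most people would fit both models and compare an information criterion. Here, both fits could inherit a measurement bias, because lactate-grown tps1Δ cells die in PBS, apparently from hypoosmotic shock.

Write your observation equation as S(observed) = S(true) × r, where r is the fraction of stressed cells surviving dilution divided by the unstressed fraction. Apparent fold protection is then the true value times r(glucose)/r(no glucose). That multiplier can make harm look like benefit, and small error bars cannot expose it.

Keep the branch for now. Ask your collaborator to hold every strain and treatment in PBS, fresh medium and 1 M sorbitol for 20 minutes or their longest handling time, plate, and divide by the medium counts. They should then remeasure survival in a diluent that passes, normally sorbitol, using matched prototrophs and a lower peroxide dose for the mutant, held constant across glucose conditions.

Fit those new data. Evidence on the size of the loss is too sparse to supply a correction constant.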